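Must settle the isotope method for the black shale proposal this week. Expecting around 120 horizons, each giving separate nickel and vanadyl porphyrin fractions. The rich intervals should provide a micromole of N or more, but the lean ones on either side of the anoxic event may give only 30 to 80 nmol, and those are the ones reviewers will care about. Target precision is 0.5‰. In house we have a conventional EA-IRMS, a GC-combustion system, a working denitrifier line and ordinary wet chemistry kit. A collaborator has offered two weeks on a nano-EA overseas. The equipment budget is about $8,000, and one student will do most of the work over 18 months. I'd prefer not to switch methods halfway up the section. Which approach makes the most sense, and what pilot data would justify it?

I'd use HPLC purification, persulfate oxidation and your denitrifier line for the whole section. At 10 to 20 nmol N per measurement, most lean fractions allow duplicates, and 240 fractions is manageable in 18 months. Conventional EA needs about a micromole or more, and metalloporphyrins are too involatile for routine GC. Spend the budget on columns, clean solvents and low-nitrogen persulfate, and secure HPLC and UV lamp access now if you lack them.

For the pilot, measure nickel and vanadyl octaethylporphyrin by EA, then take five replicates each through the whole procedure at 20, 40 and 80 nmol N, over three batches. Start with fresh 0.05 M thrice recrystallized potassium persulfate in 0.5 M NaOH, since too little base probably lowers yields, autoclaving for an hour at 121 °C. Aim for oxidation yields above 90%, an SD and agreement with EA within 0.3‰, and a procedural blank below 5% of your smallest sample.

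This reagent oxidizes the vanadyl standard almost completely without UV, but that's uncertain for nickel porphyrins and natural extracts. Give those six hours of UV in dichloromethane before drying, dropping that step if untreated splits match in yield and δ15N.

Then run two rich and two lean horizons in triplicate from rock powder, collecting the baseline beside the peaks to check for coeluting nitrogen. If time is short, the lean triplicates will persuade reviewers most.

Use the nano-EA to cross-check about 20 fractions. Two weeks leaves little room for reruns, so I'd make it the main method only if oxidation yields or blanks fail. In production, aliquot rich samples down to match the lean ones, so blank effects can't mimic a stratigraphic trend.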